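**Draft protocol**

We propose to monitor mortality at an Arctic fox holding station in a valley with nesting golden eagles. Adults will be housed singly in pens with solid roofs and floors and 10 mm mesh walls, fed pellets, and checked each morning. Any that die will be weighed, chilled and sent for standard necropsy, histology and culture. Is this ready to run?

**Comments**

Bodies could lie unattended overnight, and an interval like that matters wherever something can consume the evidence. In the open, birds can strip a fox within hours, removing talon wounds from the neck and shoulders, and eagles may sever ribs while feeding. An eagle kill with an intact skull may then be betrayed only by feathers in the mouth, probably from a defensive bite.

All of this requires birds to reach the fox. Your roofs and mesh keep out both eagles and ravens, so there is no such kill to conceal. Run the protocol as drafted.

1. Record the pen and time of discovery.
2. Weigh and label the body, then chill it without freezing.
3. Submit it promptly for the standard examinations.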